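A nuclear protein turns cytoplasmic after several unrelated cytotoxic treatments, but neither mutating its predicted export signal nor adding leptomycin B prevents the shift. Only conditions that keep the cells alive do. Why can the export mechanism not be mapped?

Most likely there is no export mechanism to map, and the protein is leaking out of the nuclei of dying cells. During apoptosis, nuclear pores become permeable, caspases cleave nucleoporins and lamins, and the Ran gradient collapses. That would explain why unrelated drugs act alike, why neither the export signal nor CRM1 matters, and why only survival prevents the shift.

The quickest test is to film your tagged protein alongside an inert nuclear marker too large to diffuse out, such as NLS-tdTomato, with a far-red death indicator. If both proteins leave together, around the time cells commit to dying, the barrier has failed. With fixed cells, co-stain for cleaved caspase-3 and a soluble nuclear protein of similar size, and ask whether yours moves alone and whether any healthy cell shows the shift. A paralog is ideal, but use an unrelated protein if the two might share regulation. Histones and lamins are poor controls because they stay anchored. Make the comparison under every treatment, with matched cells and timing, because the same protein can leave selectively under one and nonspecifically under another.

Then repeat with 10 to 20 µM Q-VD-OPh. If this blocks the shift, it lies downstream of caspases, which fits general leakage as well as selective release. If it doesn't, death could still be responsible, since BAX/BAK activation and necrosis can both release nuclear proteins without caspases. BAX/BAK knockout cells and a membrane-impermeant dye help separate those.

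If your protein leaves while the marker stays, consider two alternatives for that treatment. Caspases may cut off its localization signal, so blot for a smaller fragment and test a cleavage-site mutant. Or it may lose nuclear import or chromatin binding and diffuse out, particularly if it is below about 40 to 60 kDa, in which case a bulky tag should slow it. If your evidence comes from fractionation, confirm it in intact cells, because dying nuclei break during preparation.

I would only pursue CRM1-independent export for treatments where the shift is selective, clearly precedes death, and persists when leptomycin B demonstrably traps a control such as RanBP1. Otherwise, stop making export mutants and describe it as death-associated redistribution. Even a nonspecifically released protein can act in the cytoplasm, so to find out whether it contributes to killing, test whether depleting it protects cells and a cytoplasm-restricted version sensitizes them.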